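A total overstates the component it is named after whenever something else contributes to it. Biologists often rank a gland's peptides by counting all the RNA reads from each gene. For unknown reasons, some genes have most of their reads in a long noncoding tail, so a scarce peptide ranks high. Counting only the coding region should give a fairer order.

Likewise, the blood protein ANGPTL3 inhibits a lipase as a three-chain assembly, but serum appears to hold mostly inactive single chains. An ordinary antibody assay counts both and exaggerates the active supply. Both fields need a measurement confined to the part that matters.

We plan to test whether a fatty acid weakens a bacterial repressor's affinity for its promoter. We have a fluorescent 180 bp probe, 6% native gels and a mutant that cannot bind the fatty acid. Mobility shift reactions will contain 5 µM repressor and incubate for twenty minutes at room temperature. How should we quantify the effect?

The tempting measure of binding is everything missing from the free band. Such a total collects every route by which material can disappear. Here, soluble complex corresponds to the coding reads or active assemblies, while any protein-DNA precipitate is the unwanted extra. If the fatty acid prevents precipitation, free probe rises and we overstate the loss of affinity. Unlike reads or single chains, this extra may escape detection altogether, so we must also account for missing signal.

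A ligand can free probe while barely changing affinity, and the mutant cannot expose this, because release and solubilization both require ligand binding. Measure free probe, discrete complex, smear and wells separately, dividing each by the total in the DNA-only lane. Release is plausible if complex falls as free probe rises. Before claiming it, spin out precipitate and measure Kd in solution with no ligand, saturating ligand and a nonbinding analogue.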